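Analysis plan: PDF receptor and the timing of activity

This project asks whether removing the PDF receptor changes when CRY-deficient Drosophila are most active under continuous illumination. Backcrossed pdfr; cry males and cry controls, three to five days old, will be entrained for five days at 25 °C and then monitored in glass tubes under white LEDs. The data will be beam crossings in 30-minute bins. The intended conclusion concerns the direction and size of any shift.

The primary test will be whether the genotype difference changes with light intensity. In receptor mutants lacking CRY, a dim-light delay of several hours can vanish in bright light while controls hardly change. One intensity therefore cannot establish a general shift.

We will assign 30 flies per genotype to each of 30, 300 and 1,000 lux, verified at tube level, and perform the complete series twice.

Phase is defined as the fitted cosine peak on the second day of constant light, before mutant rhythms fade. Recording will last nine days so that rhythmicity and period can accompany each estimate, since short mutant periods add drift even early on.

The contrast at each intensity is ((d + 12) mod 24) − 12, where d is the mutant circular mean minus the control circular mean. Bootstrapping flies will give intervals for changes in this contrast. Jumps approaching twelve hours will trigger intermediate intensities.

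A general direction will be reported only if its sign persists across intensities. Otherwise, each conclusion will name its light level.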